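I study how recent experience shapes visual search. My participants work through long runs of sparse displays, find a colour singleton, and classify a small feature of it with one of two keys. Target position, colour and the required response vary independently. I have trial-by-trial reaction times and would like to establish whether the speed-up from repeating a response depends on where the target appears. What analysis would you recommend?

Look beyond the previous trial, since priming that seems strictly local there may surface elsewhere from older responses. Support for this is still limited, so test it. Jointly fit response match, position match, their interaction and colour match at lags one to eight. Strict specificity requires ruling out meaningful different-position benefits both at lag one and over a prespecified older window.

Then substitute one history score for the response terms, adding +0.5 per match and −0.5 per mismatch, weighted by fitted geometric decay. Compare AIC when trials count everywhere equally, only at the same position, or by exp(−distance/σ), fitting σ.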